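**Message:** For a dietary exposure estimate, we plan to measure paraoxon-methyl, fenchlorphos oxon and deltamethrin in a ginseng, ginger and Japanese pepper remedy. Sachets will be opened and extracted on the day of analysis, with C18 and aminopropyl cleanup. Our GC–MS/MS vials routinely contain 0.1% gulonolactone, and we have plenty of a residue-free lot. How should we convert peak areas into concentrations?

**Reply:** Many people would fret about oxons decaying in stored extracts, but yours won't be stored. The larger issue is that a partly purified sample is entering a sensitive detector. Substances that come through with a target can hinder its detection, which pure standards will never reveal. Nanopore sequencing has a similar difficulty: DNA from blood cultures treated to remove human cells can disable the pores that read it, probably because contaminants come along too.

In your case, herbal material will get past both cartridges. If it reduces the peaks, a solvent curve will understate what consumers swallow. Despite the reputation of oxons for enhancement, both of yours can show only about half their real concentration in this remedy, even with gulonolactone in samples and standards alike. An interaction between protectant and matrix is suspected. Don't simply abandon the protectant, though, because deltamethrin benefits from it.

Take your residue-free lot through the whole cleanup and make the standards in that extract, matching the samples' matrix strength and 0.1% gulonolactone. Then spike separate portions before extraction, in triplicate, at the bottom and top of your range. Each analyte should give 70–120% recovery with a relative standard deviation within 20%. Try standard addition for any that fail, and apply no further correction to results calibrated either way.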